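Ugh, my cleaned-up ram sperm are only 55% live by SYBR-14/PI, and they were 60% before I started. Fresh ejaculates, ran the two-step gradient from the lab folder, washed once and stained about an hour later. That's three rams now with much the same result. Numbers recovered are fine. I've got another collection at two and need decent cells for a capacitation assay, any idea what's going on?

I'd first suspect that the gradient is selecting live sperm and you're losing them afterwards, during the wash or the hour's wait. Washed ram sperm are vulnerable to cooling and to dilute, protein-free medium. At two, keep the solutions, tubes and sample together at about 30°C, make sure the centrifuge isn't chilled, and wash at around 300 × g for 5 to 10 minutes. Resuspend gently and immediately at 50 to 100 million per ml in HEPES-buffered medium with 0.1% PVA, saving BSA and high bicarbonate for the capacitation treatment. Start the assay promptly.

The next possibility is poor selection through overloading, which is easy at ram concentrations and would fit your good recovery. Load only 100 to 200 million sperm per gradient, spin at about 300 to 400 × g for 20 minutes with the brake off, and remove the upper layers before taking the pellet with a clean tip. Also check the folder's recipe now. If it's Percoll, the stock needs nine parts to one part 10× salts, or the layers will be hypotonic. Aim for about 300 mOsm/kg and pH 7.3 to 7.4, and remake anything doubtful.

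To tell these apart, stain the raw semen, the gradient pellet, the freshly washed cells and an aliquot held for an hour. A poor pellet points to the gradient, while a later drop identifies the damaging step. Check motility alongside, because 80% swimming with only 55% live implicates the staining. In that case, use fresh dyes at about 100 nM SYBR-14 and 12 µM PI, and read promptly.

As insurance for today, run a swim-up in parallel. Put 100 µl of semen under 1 ml of warm medium in each of several tubes, tilt them at 37°C for 30 to 45 minutes and take the top half. You'll get fewer cells, but usually much better viability.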